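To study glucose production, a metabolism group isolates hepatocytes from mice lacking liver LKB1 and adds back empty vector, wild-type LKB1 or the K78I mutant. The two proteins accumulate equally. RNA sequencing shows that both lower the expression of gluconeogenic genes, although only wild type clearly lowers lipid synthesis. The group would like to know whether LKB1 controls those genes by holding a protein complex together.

The usual approach treats K78I as kinase-dead and credits whatever it rescues to scaffolding. Its flaw is that K78I reportedly has about a tenth of normal activity. In tumors, this allele can return expression almost to normal and restore anti-PD-1 sensitivity without restraining growth, so its failure on lipid synthesis does not establish inactivity.

To derive a better test, write a measurement in simplified form as Y = B + S + f(a). Here B is the knockout baseline, S is the effect of the protein's physical presence, and f(a) is the effect of activity a, with f(0) = 0.

Subtracting the vector value leaves S + f(1) for wild type and about S + f(0.1) for K78I. These are equal if catalysis contributes nothing, but they are also equal if its effect levels off at low activity. Only an intact, inactive protein isolates S. That requirement determines the experiment.

First, add the inactive D194A allele at the same protein level, so that S is comparable. Check its localization and partner binding, since structural damage could remove S too.

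Second, check a by blotting for phospho-AMPK or phospho-SIK in all four groups. Include wild-type lysate diluted into knockout lysate, and make sure that a signal below one tenth of normal is visible.

Third, calculate (mutant − vector)/(wild type − vector) separately for lipid synthesis and for log expression of clearly LKB1-responsive genes. For D194A, this estimates S/[S + f(1)]. For K78I, it mixes both contributions and is no measure of enzyme activity.

Finally, compare the mutants. If both rescue, kinase independence is supported. If only K78I does, a little catalysis probably suffices. If neither does, more is probably needed.

D194A gives a knockout-like expression profile in tumor cells, but hepatocytes need their own test, and residual K78I activity may vary with substrate and expression level.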